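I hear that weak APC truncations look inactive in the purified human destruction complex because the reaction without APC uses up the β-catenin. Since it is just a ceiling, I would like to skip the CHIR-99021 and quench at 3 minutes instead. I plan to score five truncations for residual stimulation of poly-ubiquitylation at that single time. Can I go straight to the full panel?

Test the shortcut first. Limited headroom is the probable explanation, but the inhibitor might also make ubiquitylation more dependent on APC, which early quenching would not reproduce.

Run wild type and no APC with vehicle and several CHIR-99021 doses, sampling at about 2, 5, 15 and 30 minutes. If stimulation in vehicle starts large and shrinks as substrate disappears, an early stop may suffice. If only inhibitor raises it at matched no-APC conversion, depletion isn't the whole story. Quench early if that gives a wide window, and otherwise add the best dose throughout your panel.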